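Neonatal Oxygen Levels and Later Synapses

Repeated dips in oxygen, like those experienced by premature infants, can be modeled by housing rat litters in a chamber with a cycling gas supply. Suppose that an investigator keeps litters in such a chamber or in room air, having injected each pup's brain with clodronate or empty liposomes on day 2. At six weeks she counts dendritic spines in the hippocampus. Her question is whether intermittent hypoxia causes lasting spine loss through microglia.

Empty liposomes are engulfed by microglia and can change their state in the newborn brain. A hypoxic pup in the vehicle group has thus met two challenges. If spines are lost only when both occur, clodronate will appear protective even though hypoxia alone would have left the spines intact. Giving room air controls the same vehicle does not solve this, because subtraction removes the vehicle's separate effect and leaves its interaction with hypoxia.

The remedy is to run four treatments in each atmosphere: no injection, saline, empty liposomes and clodronate. For every treatment and sex, calculate D = mean density after hypoxia − mean density in air. Estimate differences between the D values with confidence intervals.

Similar losses in the first three treatments, reduced by clodronate, support a microglial effect of hypoxia itself. Loss confined to empty liposomes suggests dependence on the particles. Loss after either control injection, but not in uninjected pups, suggests dependence on the procedure.

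Evidence for the vehicle effect is limited, and its later consequences remain hypothetical. The added groups let the investigator check them directly.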